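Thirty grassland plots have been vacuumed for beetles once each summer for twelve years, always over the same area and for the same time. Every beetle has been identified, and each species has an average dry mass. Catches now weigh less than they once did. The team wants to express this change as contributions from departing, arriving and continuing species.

Suppose beetles are caught independently. A species of individual mass m then has a roughly Poisson count with mean λ, and is missed with probability exp(−λ).

Define loss as minus the biomass of species seen only in the first sample, gain as the biomass of those seen only in the second, and shared change as the remainder. A species' expected loss is −mλ₁exp(−λ₂), which is nonzero even when λ₁ = λ₂. That no-change value is the baseline we need.

Shuffling pooled years into their original totals cannot supply it, because the unequal totals carry the decline with them. Two random halves of one catch, however, share the same expectation, λ/2. The procedure follows.

1. Draw k from Poisson(N/2), where N is the catch size, until both halves would contain beetles. Choose k individuals without replacement for A, leaving B.

2. Partition A against B and the reverse, giving lag zero.

3. Because exp(−λ/2) exceeds exp(−λ), this baseline applies only to halves. Therefore compare years A with A and B with B, reporting biomass per half-sample.

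4. Because any year may be odd, use several starting years, vary that window, and retain lags having two or more year pairs.

5. Model each component against lag, zero included, with plot, starting year and comparison year as random effects. Apply sign(x)√|x| for heavy-tailed residuals. Real change appears as movement away from lag zero.

6. Because comparisons share catches, fit 1,000 random subsets in which no plot-year recurs, and report the median and central 95% of estimates.

Since noise depends on λ, track the baseline and coverage (1 − singletons/N) over the years. Refit without lag zero, and without species occupying under 10% or 30% of plots.

Clumping breaks the independence assumption and can hide noise. Field validation is sparse, so compare with true replicates where available. Weather-driven catchability remains unmeasured, and a zero count never proves extinction.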